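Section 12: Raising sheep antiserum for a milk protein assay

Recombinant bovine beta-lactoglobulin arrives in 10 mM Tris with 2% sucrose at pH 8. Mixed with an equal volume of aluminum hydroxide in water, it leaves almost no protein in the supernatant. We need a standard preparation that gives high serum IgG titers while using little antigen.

1. Calculate the mixture's ionic strength as I = ½Σcz², where c is ion concentration and z is charge. Here it is only about 2.5 mM. Alum with so little salt can immunize poorly despite excellent adsorption.

2. Reformulate to final concentrations of 140 mM NaCl, 5 mM Tris and 2% sucrose at pH 8, counting the gel's volume. This is the main change. PBS is an alternative, although phosphate competes for binding.

3. Repeat adsorption, solubility and conformational epitope checks, since salt affects proteins differently. Accept 70–80% binding, but investigate very poor binding.

4. Standardize mixing and holding times, and monitor settling, to keep batches comparable.

5. Select by IgG response at three antigen doses spanning a hundredfold range, with aluminum fixed. Support for salt comes from a single antigen in mice, so include the original preparation to check it in sheep. If only one formulation is affordable, use Tris with NaCl.

6. Test sera after each injection against antigen-only controls, and in the intended assay, to confirm that alum yields more useful antibody.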